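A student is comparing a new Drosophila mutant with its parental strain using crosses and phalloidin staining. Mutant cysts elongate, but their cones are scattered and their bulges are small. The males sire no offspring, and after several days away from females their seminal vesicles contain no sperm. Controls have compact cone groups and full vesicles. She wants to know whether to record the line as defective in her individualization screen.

Crosses mislead when successful cysts supply enough sperm to hide failed neighbors, and staining misleads when orderly cones travel without enclosing spermatids. Both errors make a defective line look healthy, which is why a verdict of normal needs electron microscopy. Here the vesicles are empty, so no sperm supply is masking anything. Cones that lose coordination should collect less cytoplasm, form smaller bulges and yield few or no free sperm, just as observed. She can take the screen at face value and record a defect, leaving open whether the gene acts directly.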